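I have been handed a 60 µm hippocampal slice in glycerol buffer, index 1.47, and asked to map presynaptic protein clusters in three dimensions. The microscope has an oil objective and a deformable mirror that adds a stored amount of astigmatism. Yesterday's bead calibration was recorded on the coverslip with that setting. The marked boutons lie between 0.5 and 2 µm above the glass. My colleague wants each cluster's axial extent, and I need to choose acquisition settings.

Height in these data comes from the difference between a spot's two widths, so the calibration holds only while that difference changes with z as it did for the beads. I should consider whether anything here would alter the slope.

Tens of micrometres into tissue, it would alter. Even a small index mismatch builds up spherical aberration, and the higher orders that survive mirror correction make spots rounder. There I would simulate the spots and raise the astigmatism with depth to preserve the curve.

But these boutons are at most 2 µm from the glass. The mismatch error scales with the distance the light travels through the sample to the objective, and the remaining 58 µm of slice lies beyond my targets. The stored setting is appropriate.

I will correct the mirror as usual, add that setting and assign z from yesterday's calibration. After confirming that spots stretch in perpendicular directions on either side of focus, I will record, correct drift and focal shift, and measure the clusters.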